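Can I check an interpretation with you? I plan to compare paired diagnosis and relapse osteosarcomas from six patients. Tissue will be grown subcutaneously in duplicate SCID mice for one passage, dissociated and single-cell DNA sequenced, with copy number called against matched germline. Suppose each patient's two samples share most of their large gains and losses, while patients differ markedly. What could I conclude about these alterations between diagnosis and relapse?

Your readout is the relative number of reads along the human genome in cells that survived engraftment and dissociation, so the question is whether anything besides shared tumour ancestry could make the pairs look alike.

Selection in the mouse is the obvious candidate. Even one passage can change clone proportions or lose minor populations. But the diagnosis and relapse samples grow in separate animals, and selection can only enrich what each already contains. To manufacture your result, it would have to pick out rare matching clones from two otherwise different tumours, or generate the same alterations independently, across six patients. A common pressure from the mouse would also tend to make different patients converge, whereas yours remain distinct. Selection could hide a relapse-specific subclone, but it is a poor explanation for extensive, patient-specific agreement, particularly if the duplicate mice agree.

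The other possibility is that the shared signal comes from something other than tumour. Mouse stromal cells map poorly to the human genome and are readily excluded, residual normal human cells would give flat profiles, and mapping or amplification biases would recur across patients. Inherited variants would be patient-specific, but they are mostly small and your matched germline accounts for them. If the large alterations had really been reshuffled by relapse, you would see different segments and boundaries within each pair, and none of these effects would plausibly conceal that.

You could reasonably conclude that most large gains and losses were already established at diagnosis and were retained through treatment and relapse. Each pair shares a common ancestral clone with a patient-specific, largely stable copy-number profile. That conclusion covers the large alterations in these six patients. It doesn't exclude new point mutations, focal changes or shifts in minor clones, and the clone frequencies in the grafts needn't match those in the patients.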